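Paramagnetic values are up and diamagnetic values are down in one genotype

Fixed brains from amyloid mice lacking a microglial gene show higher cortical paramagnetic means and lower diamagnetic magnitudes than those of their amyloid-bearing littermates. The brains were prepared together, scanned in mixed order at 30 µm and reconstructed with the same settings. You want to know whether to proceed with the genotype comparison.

This pattern can be artificial when one group has coarser voxels, since moving toward 90 µm makes DECOMPOSE-QSM report more paramagnetic and less diamagnetic susceptibility in the same cortex, mimicking iron gain. Here both genotypes were imaged at 30 µm, so that cause is absent. Proceed with the usual analysis. Take each animal's component means from corresponding cortical regions, excluding vessels and artifacts, and report the genotype differences with confidence intervals. As always, use staining before equating either component with iron or amyloid.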